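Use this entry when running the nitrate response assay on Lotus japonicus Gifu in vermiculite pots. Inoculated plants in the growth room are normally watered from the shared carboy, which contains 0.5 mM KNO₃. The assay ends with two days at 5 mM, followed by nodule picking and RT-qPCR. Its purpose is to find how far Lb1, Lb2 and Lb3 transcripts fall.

Raise these plants without nitrate, keep the controls that way, and count the carboy's concentration as a treatment.

1. Water with nitrogen-free Broughton and Dilworth solution for four weeks from inoculation, since effective nodules supply nitrogen. This step matters most, because controls exposed to 0.5 mM can make repression look about 1.5 to 2.5 times smaller.
2. Give 0, 0.5 or 5 mM KNO₃ for the final two days. Add a 5 mM KCl group to reveal salt effects.
3. Pick all nodules at one age, because Lb1 drops sharply with maturity.
4. Assay each gene individually, because abundant Lb3 dominates pooled signals. Use untranslated-region primers to separate the nearly identical Lb1 and Lb2.
5. Divide efficiency-corrected quantities by the geometric mean of two stable references to correct for input, and report against 0 mM.
6. Calculate f = 1 − (expression at 0.5 mM / expression at 0 mM) to see what fraction the low dose removes.

The size quoted applies to brief exposure. To learn what continuous carboy watering does, include pots grown that way.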